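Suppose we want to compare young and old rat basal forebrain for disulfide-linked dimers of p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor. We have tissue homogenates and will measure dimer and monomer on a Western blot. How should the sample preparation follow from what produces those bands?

The dimer band requires the Cys257 disulfide, which argues for omitting reductant. However, band measurements count only protein that resolves, and unreduced p75-CTF from cell lysates can smear, leaving little monomer. There, 1% β-mercaptoethanol appears to resolve the lane with dimer remaining.

Tissue may differ. If yours smears, run equal, equally heated portions at 0% and 1% final, spaced apart on one gel. Because preparation shapes both bands, ratios are comparable only within one preparation method. Therefore, if smearing falls and dimer holds, use 1% for both ages.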